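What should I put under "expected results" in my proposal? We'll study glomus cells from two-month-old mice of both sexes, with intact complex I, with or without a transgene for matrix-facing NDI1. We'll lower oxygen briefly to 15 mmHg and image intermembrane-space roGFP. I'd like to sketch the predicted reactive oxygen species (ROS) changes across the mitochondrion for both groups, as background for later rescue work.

One of your groups has a second route for a reaction that the cell already performs. An added route needn't sit idle just because the original works. It can take over traffic and release by-products in its own neighbourhood, even while the familiar output stays the same.

Your intermembrane traces should rise in both groups, tempting you to draw identical diagrams and call NDI1 neutral. That would get the matrix backwards. Low oxygen probably reduces ROS production by matrix dehydrogenases in both, but also jams NDI1 with reduced ubiquinone, causing a leak that outweighs the decrease. The net direction comes from a small body of observation, and couldn't be deduced from orientation alone.

For plain wild type, draw intermembrane ROS up and matrix ROS down. With NDI1, draw both up, despite the intact complex I, and expect the same of your future rescues. Then add matrix-targeted roGFP to the proposal, because the compartment NDI1 faces is where the groups part company. Define ΔR as background-subtracted F400/F484 during hypoxia minus its baseline value, and predict a negative ΔR without the transgene and a reversible, positive one with it.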